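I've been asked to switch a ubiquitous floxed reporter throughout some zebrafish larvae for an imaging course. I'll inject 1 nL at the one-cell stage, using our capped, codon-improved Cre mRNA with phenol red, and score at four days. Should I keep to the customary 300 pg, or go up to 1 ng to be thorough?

A single small delivery has to serve a whole embryo, which makes me wonder whether it is enough. Picogram doses can fail when they are carried over from a template to a finished enzyme, probably because the cell then has no way to make more. That would explain why TAT-Cre protein does nothing visible at 100 pg and needs about 1 ng.

For that shortfall to arise, though, translation has to be missing. My tube holds mRNA, and each molecule will be read repeatedly. The nanogram figure belongs to the protein and gives me no reason to raise this dose.

I'll load 0.3 µg/µL and put 1 nL into the yolk, delivering 300 pg. I expect roughly 60% healthy embryos, with about four fifths of those fully converted, so I'll inject a little over two carriers for each larva the course needs.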